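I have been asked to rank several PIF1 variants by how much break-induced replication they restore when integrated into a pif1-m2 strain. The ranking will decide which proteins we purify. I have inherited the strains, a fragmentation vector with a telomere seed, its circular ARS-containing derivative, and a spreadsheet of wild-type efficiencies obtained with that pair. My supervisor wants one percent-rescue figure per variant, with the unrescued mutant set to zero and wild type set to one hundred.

Each efficiency comes from two colony counts. The linear vector needs uptake and repair, while the circle is supposed to report competence alone. That only works if genotype has no other effect on the circle.

My circle retains the seed, and such a plasmid can give no transformants in pif1-m2 despite needing no repair. That would leave my baseline undefined. Worse, weak variants might give depressed control counts, inflating their ratios and moving them up my ranking. I can't count on extra plating to solve this.

Here is what I will do.

1. I will use a CEN/ARS plasmid with the same marker and no telomeric sequence as the control for every strain.

2. I will pilot both circles across the panel, because the failure is known for just one vector in S288C, its mechanism is untested, and my variants may behave differently. For the mutants, I will plate the whole seed-bearing transformation. The pilot will set the other dilutions.

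3. I will inspect raw counts. Failure of both circles points to competence or selection. Failure of only the seed-bearing circle in a mutant suggests incompatibility and tells me nothing about repair.

4. I will split each competent preparation, giving one portion 100 ng of linear vector and another 100 ng of seed-free control.

5. I will calculate E = (linear colonies / fraction plated) ÷ (control colonies / fraction plated).

6. I will include wild type and unrescued pif1-m2 in each of at least three independent experiments. The spreadsheet cannot supply my upper reference: if the new control transforms better, all new ratios fall, and even full rescue would look partial against the old values.

7. I will calculate percent rescue = 100 × (E of variant − E of pif1-m2) ÷ (E of wild type − E of pif1-m2). I need the measured baseline because some repair may persist in pif1-m2.

Then I can rank the variants by mean rescue and show the spread between experiments.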